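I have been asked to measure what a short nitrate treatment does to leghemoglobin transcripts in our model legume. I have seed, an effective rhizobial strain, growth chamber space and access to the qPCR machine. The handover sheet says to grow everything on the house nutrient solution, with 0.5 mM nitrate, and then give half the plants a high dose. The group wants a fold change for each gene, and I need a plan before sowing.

The decision that matters most is the baseline. The house solution permits nodulation, but it may already repress these genes. In Lotus japonicus, I would expect two days at that dose to cost roughly a third to two thirds of each transcript. If the background removes a fraction f, apparent fold repression equals true fold repression × (1 − f). I would underestimate the most sensitive gene most.

1. I will use nitrogen-free Broughton and Dilworth medium for four weeks from inoculation, relying on fixation for nitrogen.
2. For the final two days, controls will stay at zero and treated plants will get 5 or 10 mM KNO₃. A nitrate-free salt control will get matching KCl.
3. Another group will get 0.5 mM nitrate for those two days. For each gene, f = 1 − (expression at 0.5 mM / expression at zero).
4. I will harvest everything at one age, since maturation alone lowers some leghemoglobin transcripts.
5. I will assay genes individually. In Lotus, abundant and less sensitive Lb3 would dominate a pooled signal. Lb1 and Lb2 have nearly identical coding regions, so Lb1 needs one primer in its 3′ untranslated region and Lb2 one in its 5′ untranslated region.
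6. I will divide efficiency-corrected quantities by the geometric mean of two references, perhaps ubiquitin and eIF4A, after confirming their stability. Every fold change will be relative to the nitrate-free control.

The KCl plants should resemble that control. At high nitrate, class 1 phytoglobin transcripts should rise as leghemoglobin transcripts fall, which would argue against general RNA loss.

My expectations rest on limited evidence from brief exposures in one species. To learn what continuous house solution does, I must add a group grown on it throughout. Either way, my conclusions will concern transcripts, since protein and fixation need their own assays.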